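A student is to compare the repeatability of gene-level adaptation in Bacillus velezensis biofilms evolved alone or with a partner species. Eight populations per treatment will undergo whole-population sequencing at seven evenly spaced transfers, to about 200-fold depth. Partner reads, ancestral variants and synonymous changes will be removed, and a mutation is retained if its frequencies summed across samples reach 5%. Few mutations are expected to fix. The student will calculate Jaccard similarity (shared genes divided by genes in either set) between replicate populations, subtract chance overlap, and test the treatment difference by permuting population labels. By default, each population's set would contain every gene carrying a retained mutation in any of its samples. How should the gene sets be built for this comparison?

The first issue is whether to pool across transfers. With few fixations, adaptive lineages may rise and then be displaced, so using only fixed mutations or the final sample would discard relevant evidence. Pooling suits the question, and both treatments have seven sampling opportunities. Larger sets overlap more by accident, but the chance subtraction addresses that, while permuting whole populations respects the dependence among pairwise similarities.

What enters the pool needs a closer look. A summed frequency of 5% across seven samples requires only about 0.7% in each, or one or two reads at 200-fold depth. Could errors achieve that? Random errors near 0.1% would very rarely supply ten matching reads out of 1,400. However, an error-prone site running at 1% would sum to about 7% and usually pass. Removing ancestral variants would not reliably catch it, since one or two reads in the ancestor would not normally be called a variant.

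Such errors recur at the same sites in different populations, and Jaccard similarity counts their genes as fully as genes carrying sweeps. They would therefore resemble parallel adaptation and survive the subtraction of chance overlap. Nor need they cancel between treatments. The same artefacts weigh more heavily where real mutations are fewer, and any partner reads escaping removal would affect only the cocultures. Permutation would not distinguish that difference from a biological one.

Those sites can be flagged by their flat, low signal across populations and in the ancestor's raw reads. But I also need to consider the opposite route into the pool, a mutation that supplies its whole 5% in one sample and is never seen again. Whether a short-lived variant or a bad call, it will probably belong to just one replicate, enlarging the union while adding nothing to the intersection. Eight shared genes out of sixteen give 0.50, and eight more private ones reduce that to 0.33. A higher cutoff would still admit brief spikes, and the tiny overlap expected by chance would not make up the loss.

A treatment with more of these would look less repeatable even if its enduring changes were just as alike. I cannot predict which treatment that would be, or whether the imbalance would matter here, but the time series lets me find out.

I would therefore build two sets per population, one using every retained mutation and one using only mutations detected at least twice. I would count detections per mutation, so that unrelated blips in one gene cannot pass as persistence. I would report the treatment difference and permutation test for both, and claim a difference in lasting adaptation only if it survives in the persistent sets.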